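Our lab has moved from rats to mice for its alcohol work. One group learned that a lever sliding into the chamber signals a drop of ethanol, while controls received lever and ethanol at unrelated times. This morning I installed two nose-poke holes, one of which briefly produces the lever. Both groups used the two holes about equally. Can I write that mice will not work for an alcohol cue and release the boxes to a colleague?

Keep the boxes until you have about four daily tests. In rats, a first session can miss conditioned reinforcement by an ethanol cue. Preference may surface on the second and third days, or only on the fourth, and may be restricted to sign-trackers, the animals that engaged the lever in training.

Continue with the same active hole and no ethanol. For each day, calculate active minus inactive pokes in paired mice, then subtract that difference in controls. Before collecting more data, classify sign-trackers from the training records and write down your comparisons, including sign-trackers against other paired mice. Analyze group, hole and day together, correct for multiple tests, and disclose that you extended testing after seeing day one. Show every day, since preference can fade again.

Curiosity about the holes might hide an early preference, but that is unproven, and brief habituation would not have guaranteed success today.

The delay rests on one laboratory's rat work. Elsewhere, food cues commonly work in one session with no habituation described, so check the time course in your mice.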